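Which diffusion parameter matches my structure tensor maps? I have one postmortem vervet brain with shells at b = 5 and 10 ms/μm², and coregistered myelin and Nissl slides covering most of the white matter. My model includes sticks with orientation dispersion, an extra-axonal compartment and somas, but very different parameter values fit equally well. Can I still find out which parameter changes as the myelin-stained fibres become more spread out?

Most people would regress the signal on myelin dispersion by itself, but that slope also captures the lower myelin density of dispersed regions. The two effects differ chiefly in a small spherical mean shift, so expect a confident verdict of extra-axonal space replacing sticks if they are strongly anticorrelated.

Instead, use one regression containing an intercept and centred density and dispersion from both stains. Your responses are the l=0 and l=2 invariants per shell. Form Δy from the myelin dispersion coefficients times its 0.1th to 99.9th percentile range, with bootstrap covariance C.

You can then skip model fitting. Simulate around 20,000 plausible tissues, alter each parameter or pair of fractions, and learn the derivative's mean μ and covariance Σ at your intercept. Compare candidates through N(Δy; aμ, a²Σ + C), integrating over positive and negative a.

There is not much validation behind this yet, so inspect the winner's residuals however high its probability. True dispersion should barely move either shell's mean. If no pattern fits, say it is unexplained.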